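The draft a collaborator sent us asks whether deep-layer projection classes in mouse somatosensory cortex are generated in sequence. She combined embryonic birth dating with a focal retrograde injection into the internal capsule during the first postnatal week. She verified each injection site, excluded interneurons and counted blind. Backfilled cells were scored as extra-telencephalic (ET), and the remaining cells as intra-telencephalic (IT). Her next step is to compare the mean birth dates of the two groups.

Careful placement and blind counting cannot make the remaining cells IT. Even an accurate focal injection backfills mainly the E13.5 generation and passes over neurons born at E12.5. Since these older neurons are not labeled through the corpus callosum either, nothing justifies including them. Doing so drags the IT mean earlier, possibly far enough to reverse the sequence.

We recommend repeating the experiment with callosal tracing as the definition of IT. She should inject enough fluorescent cholera toxin B directly into the tract to saturate it at P5, then score the far hemisphere at P10. A later injection would miss neurons that have shed their temporary callosal branches, and a cortical injection would reach only some axons. Acceptable brains will have most superficial neurons labeled, along with roughly a third of layers 5B and 6.

She can then compare birth dates between the two positively traced groups, making sure to sample E14.5, a major source of deep IT neurons. In animals traced both ways, double-negative cells should be reported apart. They may be a TLE4-positive population, which staining can check.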